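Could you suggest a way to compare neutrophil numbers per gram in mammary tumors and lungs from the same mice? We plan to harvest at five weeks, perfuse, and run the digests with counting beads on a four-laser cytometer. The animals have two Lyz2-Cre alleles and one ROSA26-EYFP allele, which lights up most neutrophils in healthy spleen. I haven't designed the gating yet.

You are comparing sites with a built-in marker characterized at neither. If a marker's reach changes between them, a difference in visibility passes for a difference in abundance. Transplant researchers face something similar when fluorescent human progenitors go dark as they become neurons, so that glowing cells represent only part of the graft.

Should you gate on EYFP first, your invisible cells could be concentrated in the tumor, making it look poorer in neutrophils than it is.

Lyz2-Cre can mark only around 20% of mammary tumor neutrophils, even with two alleles, while lung neutrophils label better and alveolar macrophages almost completely. We don't know the mechanism, and the pattern isn't consistent between labs, so test it in your animals. Count live CD45+ CD11b+ Ly6G+ cells regardless of fluorescence. Then measure their EYFP-positive fraction separately in tumor, lung and blood, with thresholds from a Cre-negative tumor-bearing mouse and alveolar macrophages as your positive control. Base the comparison on the antibody-defined counts.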